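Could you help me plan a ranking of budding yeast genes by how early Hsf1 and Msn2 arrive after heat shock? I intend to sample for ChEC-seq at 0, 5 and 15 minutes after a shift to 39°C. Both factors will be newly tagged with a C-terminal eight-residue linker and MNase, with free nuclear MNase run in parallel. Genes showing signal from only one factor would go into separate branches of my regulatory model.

ChEC-seq signal arises when calcium activates the tethered nuclease and it cuts nearby DNA. A fusion that cannot cut therefore looks like a factor that never arrives, which would send shared targets into the wrong branch of your model. Eight-residue linkers suit some yeast factors, but laboratory experience is that they can also eliminate detectable cleavage, and I can't tell you which applies to these two.

Tag both through the standard 33-residue linker, keeping the triple FLAG. Adopt a short version only after comparing sequence-verified short, long and free MNase strains on a gel, using heat-shocked cells sampled before and 2.5 minutes after calcium. Use either fusion if both smear more than free MNase, or the successful one if only one does. If neither does, check expression, permeabilisation and longer digestion, then try an N-terminal fusion.

Then collect the heat-shock series with a short digestion time course at each point. Scale fragment-end counts by genome size over mapped fragments, and subtract the equally scaled, matching control. Rank genes by when each factor's corrected promoter signal first rises.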